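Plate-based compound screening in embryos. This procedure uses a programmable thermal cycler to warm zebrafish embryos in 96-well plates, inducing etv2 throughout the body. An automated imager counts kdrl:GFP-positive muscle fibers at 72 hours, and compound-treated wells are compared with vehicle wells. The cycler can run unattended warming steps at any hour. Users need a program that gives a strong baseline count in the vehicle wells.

1. Program just one warming step, 30 minutes at 38.5°C at 24 hours. Etv2 normally acts transiently. One induction gives abundant green fibers, while four at 12-hour intervals leave essentially nothing to screen.

2. Validate with vehicle plates warmed once, twice and four times, matching start and imaging ages, because the supporting evidence is only qualitative. Include noncarriers to expose heat damage.

3. Review images from low-count wells before adding cycles. Faint native vessels and swelling around the heart suggest harm that further induction could worsen.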